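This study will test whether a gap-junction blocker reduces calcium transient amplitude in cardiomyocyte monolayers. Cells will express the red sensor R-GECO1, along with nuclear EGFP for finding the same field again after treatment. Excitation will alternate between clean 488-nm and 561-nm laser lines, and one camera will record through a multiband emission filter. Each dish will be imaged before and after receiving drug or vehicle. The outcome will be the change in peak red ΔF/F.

Treatment of the channels. A multiband filter lets green emission reach the camera during red exposures, so the analysis depends on what the red channel's light source excites. Concern arises with 565-nm LEDs whose additional peak near 425 nm can escape the excitation filter and might excite a green protein. Here the source is a clean 561-nm laser line. It delivers no violet light, and EGFP barely absorbs at that wavelength. We will therefore take the red frames as R-GECO1 recordings in the usual way, with no added longpass or unmixing. The green frames serve only as landmarks, so any red fluorescence in them does not enter the outcome.

Preparation of traces. We will separate frames by laser and use the nuclear images to match each field before and after treatment. Laser power and exposure will remain constant across dishes. Regions will be drawn on the pretreatment red images and transferred to the later recording, by an analyst unaware of treatment assignment. Camera offset and background will be subtracted from each region's mean intensity.

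Measurement of amplitude. For each beat, F0 will be the mean red fluorescence during the resting interval immediately before the upstroke. Amplitude will be (peak F − F0) / F0. We will average over beats and then over regions, giving one value per dish at each time point. Fields that lose focus or cannot be relocated will be excluded before the treatment labels are revealed.

Comparison. The dish will be the unit of analysis. We will subtract each dish's pretreatment amplitude from its post-treatment amplitude and compare these changes between drug and vehicle, with culture batch as a blocking factor. We will report the drug-minus-vehicle difference with its 95% confidence interval, and conclude that the blocker reduces transient amplitude if that interval lies wholly below zero.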